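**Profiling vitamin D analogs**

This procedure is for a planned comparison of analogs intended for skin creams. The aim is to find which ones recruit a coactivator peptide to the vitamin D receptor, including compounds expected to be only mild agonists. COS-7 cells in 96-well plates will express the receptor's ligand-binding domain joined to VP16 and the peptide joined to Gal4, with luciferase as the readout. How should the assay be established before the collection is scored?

1. **Find out whether the cells need added RXR before scoring any negatives.** The vitamin D receptor partners with RXR, which tends to be omitted when Gal4 does the DNA binding. For another RXR partner, FXR, that omission hides real responses in HeLa cells: a potent agonist appears not to recruit PGC-1α, and weaker bile acids appear not to recruit SRC1. Our receptor and cells may behave differently, so the first plate tests this.

2. **Prepare matched transfections.** Start with 50 ng pG5luc and 5 ng of each hybrid plasmid per well. Supplement one set with RXR plasmid and balance the other with empty vector, so that DNA load cannot explain a difference.

3. **Use RXR with no Gal4 or VP16 attached.** Either fusion would make RXR one of the hybrids and change which interaction the reporter measures.

4. **Titrate the RXR plasmid.** Begin around 5 ng and look for the lowest effective dose. The starting amount comes from transactivation assays and is only a guess for this purpose.

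5. **Test vehicle, calcitriol and a known weaker agonist in both sets on one plate.** A strong agonist alone is an inadequate check, since it may register under conditions that miss milder compounds.

6. **Add wells with empty VP16 vector and RXR.** Treat them with the same ligands. They reveal responses that do not require the vitamin D receptor hybrid.

7. **Examine untreated signal as well as fold induction.** If RXR changes the vehicle baseline, the ratios alone can mislead.

8. **Choose one condition for the collection.** If responses are similar in both sets, leave the plasmid out, as the cells may supply enough RXR themselves. If a receptor-dependent response appears only with added RXR, include a constant dose for every analog and record the results as recruitment in the presence of RXR.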